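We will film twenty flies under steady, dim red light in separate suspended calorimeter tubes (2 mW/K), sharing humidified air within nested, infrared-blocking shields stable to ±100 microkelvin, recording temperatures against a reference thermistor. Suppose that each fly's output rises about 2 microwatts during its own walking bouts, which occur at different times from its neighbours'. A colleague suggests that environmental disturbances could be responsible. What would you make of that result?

I would read it as real heat production associated with each fly's walking. At 2 mW/K, an extra 2 microwatts gives a steady temperature rise of about 1 millikelvin, ten times the shields' 100-microkelvin excursions, and the reference thermistor removes much of that shared drift.

The timing answers your colleague even more firmly. A disturbance in temperature, airflow or vibration would tend to affect the tubes together, or rouse several flies at once, and the lighting is constant. To mimic this result, it would have to warm one tube just when its occupant walked while sparing the neighbours, and do so for all twenty flies. That is not a credible explanation in this apparatus.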